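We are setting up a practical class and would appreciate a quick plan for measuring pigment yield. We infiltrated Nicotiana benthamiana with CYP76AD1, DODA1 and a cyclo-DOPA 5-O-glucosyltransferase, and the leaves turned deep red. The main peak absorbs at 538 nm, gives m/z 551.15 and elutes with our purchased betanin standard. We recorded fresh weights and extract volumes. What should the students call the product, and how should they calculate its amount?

Quantify the peak as betanin against a dilution series of your standard. Multiply the concentration in milligrams per liter by the extract volume in liters and any dilution factor, then divide by fresh weight in kilograms.

Gomphrenin I, which shares betanin's mass and has similar absorbance, becomes the likely product when these leaves receive no glucosyltransferase, probably because a host enzyme adds glucose at position 6. That situation calls for both standards. Your third enzyme directs glucose to position 5, and the retention time agrees, so the ordinary assignment stands.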